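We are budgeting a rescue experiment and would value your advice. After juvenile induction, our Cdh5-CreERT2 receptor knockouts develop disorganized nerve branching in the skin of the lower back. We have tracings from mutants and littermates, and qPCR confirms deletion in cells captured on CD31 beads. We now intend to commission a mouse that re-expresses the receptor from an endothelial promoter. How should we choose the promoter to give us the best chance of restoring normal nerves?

Tracings like yours record the combined effect of deletion in every cell with enough Cdh5 activity to recombine. In skin, that includes the VE-cadherin-expressing perineurium around nerve bundles, which your beads leave behind. Receptor loss there can disturb branching, so a flawless endothelial rescue could fail. A Cdh5-based rescue might succeed by repairing both populations and leave you unable to say which mattered.

Hold the order while you establish the target. Using your induction schedule, sort cells by a Cre reporter and test receptor expression and deletion in the Pecam1-negative population marked by Krt19, Slc2a1, Itgb4 and Perp.

If those cells lose it, spend the money first on separate knockouts, since support for a perineurial role is still narrow. Use Krt19-CreERT for perineurium and, for vessels, a line you have confirmed spares the sheath. In the Krt19 animals, count branches per labeled nerve against reporter-carrying controls, match hair cycle stages and inspect the follicles, which are also targeted. Deletion is sparse, so a negative result cannot establish a vascular cause.

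Then choose a promoter for whichever population reproduces the defect.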